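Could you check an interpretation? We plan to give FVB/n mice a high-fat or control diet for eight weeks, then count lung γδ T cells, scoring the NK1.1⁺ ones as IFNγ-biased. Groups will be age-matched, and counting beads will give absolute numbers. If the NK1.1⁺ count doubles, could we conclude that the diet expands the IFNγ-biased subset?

Most reviewers would ask whether a shrinking denominator produced the rise, but absolute counts answer that.

My concern is that one marker supplies the cells' identity. Outside the conditions where it was established, a marker can belong to a different population. In young zebrafish embryos, a marker for progenitors of the brain's habenulae mainly stains neighbouring pineal neurons, so embryos lacking the progenitors can look normal.

Your doubling could similarly come from IL-17-biased cells, inverting your conclusion. NK1.1 favours CD27⁺, IFNγ-biased cells in C57BL/6J, but CD27⁻, IL-17-biased cells, especially lung Vγ6⁺ cells, in FVB/n. Nobody knows why.

Count CD27⁺ γδ T cells whatever their NK1.1 signal, setting the threshold with a fluorescence-minus-one control. Before claiming more IFNγ producers, stain an aliquot for both cytokines after three hours with PMA, ionomycin and brefeldin A.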